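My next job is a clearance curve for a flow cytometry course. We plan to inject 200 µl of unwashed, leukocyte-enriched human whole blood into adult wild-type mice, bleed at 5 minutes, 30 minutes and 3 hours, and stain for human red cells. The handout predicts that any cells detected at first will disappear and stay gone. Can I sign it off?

The prediction treats the first sample as the highest, although things will have happened before it. Where material is briefly hidden and then released, later samples can beat the first. This very product tends to do that in NSG mice. Their 5-minute value lies in a trough, and normalized red cells rise above 100% over 2–4 hours, apparently as sequestered cells re-enter the blood.

For that to happen, though, the missing cells must stay intact. Our recipients are wild-type mice, which rapidly lyse human red cells, and a lysed cell can't come back. There will be no reserve to feed a later rise.

I'll sign it off with the three bleeds unchanged. Students should expect few human red cells even early on, and no rebound at 3 hours.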